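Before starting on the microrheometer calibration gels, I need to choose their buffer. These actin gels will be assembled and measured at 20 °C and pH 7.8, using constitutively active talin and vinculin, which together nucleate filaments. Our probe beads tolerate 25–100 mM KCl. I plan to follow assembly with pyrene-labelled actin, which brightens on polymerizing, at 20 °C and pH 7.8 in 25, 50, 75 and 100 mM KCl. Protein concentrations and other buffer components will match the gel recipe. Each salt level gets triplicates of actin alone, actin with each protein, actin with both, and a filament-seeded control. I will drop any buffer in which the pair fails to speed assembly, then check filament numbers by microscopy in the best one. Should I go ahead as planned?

Let's see what else changes when you change the KCl. Salt alters actin's own nucleation and elongation, so a faster curve at one concentration needn't mean that talin and vinculin work better there. But you have actin alone at every level, and you judge the pair against that. The single-protein samples likewise reveal whether either partner starts acting independently.

Salt could also shift pyrene brightness or the final amount of polymer. That would matter if you ranked buffers by raw fluorescence, but speeding of assembly shows in lag and half-time within one buffer. Your seeded control also shows that the actin can elongate and report there, even when spontaneous nucleation is slow.

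Then there is the binding itself. Electrostatic contacts generally weaken as ionic strength rises, so I wouldn't be surprised if the pair worked well at 25 mM and poorly at 100 mM. That would be a real reason to reject the higher salt, and it is just what you are screening for. Could the answer fail to carry over to the gels? Temperature, pH, protein concentrations and the other components all match, and every candidate suits the beads, so I see little room for that.

The more interesting possibility is that bulk assembly doesn't track filament number. Faster elongation could pass for nucleation, but your microscopy tests that directly in the buffer you would use. Conversely, I know vinculin can restrain barbed-end growth, so the pair might make many slowly growing filaments and lose a buffer unfairly. That would matter if you were claiming that nucleation is absent at that salt. You only need one buffer in which the pair demonstrably drives assembly, and overlooking another costs you little.

So each difference I can trace is either controlled within its own salt level, checked by the microscopy, or part of the behaviour you want to select. I expect the lower salt range to win, though I'm much surer of the design than of that guess. Yes, go ahead as planned.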